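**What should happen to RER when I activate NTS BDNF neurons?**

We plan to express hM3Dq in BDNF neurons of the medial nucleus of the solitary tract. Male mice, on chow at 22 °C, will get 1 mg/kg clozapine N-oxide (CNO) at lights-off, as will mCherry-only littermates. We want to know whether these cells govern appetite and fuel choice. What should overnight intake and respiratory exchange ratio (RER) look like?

**Best answer**

Most people will bring up conversion of CNO to clozapine, but your littermates control for drug effects that don't involve the receptor.

I'd look instead at inferring a circuit's job from one strong stimulus. Pushing a regulator hard can move the whole animal into another state, and individual functions then change because everything has changed.

Your strong stimulus is 1 mg/kg, routine though it is. Expect intake and RER to fall, but expect body temperature and energy expenditure to fall too, probably because the mice are being driven towards torpor. A torpid mouse eats little and relies on fat, so you would overstate these neurons' specific control of both. The littermates will look normal, since the suppression comes from the targeted cells.

Base your claims on a dose that spares temperature and expenditure. After three days of acclimation to calorimetry cages and three of baseline, compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. Take temperatures before dosing and at 2 and 24 hours, and read expenditure hourly. At about 0.03 mg/kg, expect reduced intake and a shallower RER fall without detectable cooling or slowing. Confirm that in your own mice, and run the feeding experiment there.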